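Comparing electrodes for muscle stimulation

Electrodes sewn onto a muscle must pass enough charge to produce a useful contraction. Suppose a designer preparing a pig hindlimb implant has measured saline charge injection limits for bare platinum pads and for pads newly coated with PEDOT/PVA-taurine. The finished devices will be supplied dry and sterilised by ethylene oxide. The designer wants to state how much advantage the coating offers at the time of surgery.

Dividing the two existing figures would probably exaggerate the advantage. A substantial benefit should survive drying and sterilisation, but the coating's injection limit is likely to fall, even where storage capacity seems untouched. How far is poorly established.

The proper baseline therefore comes from sterilised, aerated, fully rehydrated pads. Under fixed-width, charge-balanced biphasic pulsing, current is raised until the closing cathodic voltage, excluding access voltage, reaches −0.6 V against Ag/AgCl. Current multiplied by phase width, per unit geometric area, gives the limit to compare with identically tested platinum.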